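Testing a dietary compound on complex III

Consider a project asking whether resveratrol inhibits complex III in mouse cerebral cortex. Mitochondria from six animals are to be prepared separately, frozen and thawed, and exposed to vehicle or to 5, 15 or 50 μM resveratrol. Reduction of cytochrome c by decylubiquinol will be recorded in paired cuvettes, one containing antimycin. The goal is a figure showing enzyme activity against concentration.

Expect calculated activity to fall at 50 μM resveratrol, though not at 5 μM. The loss appears to arise from a faster antimycin-insensitive reaction, with no decline in the total rate. A figure showing only the subtracted values would therefore suggest inhibition that has not been demonstrated, even with a blank for each dose. Proceed as follows.

1. Begin with vehicle and 50 μM, each with and without antimycin. Record the total rate, T, and the insensitive rate, B, and calculate the sensitive rate, S = T − B.

2. Express each change relative to the same preparation's vehicle, and calculate confidence intervals across the six preparations. The identity ΔS = ΔT − ΔB apportions any loss between the two measured rates.

3. Add the remaining doses. Plot T and B beside S throughout, in the same absolute units, such as nmol/min/mg. This is the most important step, because it shows which rate moved.

4. Where B is unchanged, or T and B rise equally, use the subtraction as usual. A fall in T with B unchanged supports inhibition.

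5. Where B rises and S shrinks, repeat the assay without mitochondria, combining resveratrol with cytochrome c alone, quinol alone and both. A reaction here demonstrates side chemistry, but the enzyme could still be inhibited as well. Finding none leaves open a bypass that requires mitochondrial material.

6. Give any companion assay using another electron acceptor its own enzyme-free control. At 25–50 μM, resveratrol appears to drive NADH oxidation with ferricyanide in the absence of enzyme.

7. Seek independent evidence about the enzyme. Oxygen consumption is a first readout to try, although a bypass could influence it too.

Until that evidence is available, describe each dose that meets the condition in step 5 by stating that the sensitive rate fell as the insensitive rate rose, and claim neither inhibition nor its absence.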